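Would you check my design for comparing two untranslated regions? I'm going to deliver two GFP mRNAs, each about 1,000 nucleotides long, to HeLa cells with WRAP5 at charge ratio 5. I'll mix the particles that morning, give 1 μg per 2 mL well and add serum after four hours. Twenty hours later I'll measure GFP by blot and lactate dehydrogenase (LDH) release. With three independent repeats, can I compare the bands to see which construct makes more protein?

Yes, go ahead as designed. Fresh WRAP5 particles damage HeLa membranes at 2 μg per well, where LDH release is about 20% or higher and people must choose between reducing the dose and storing the mixture for a month. Your wells get 1 μg, at which fresh particles are nontoxic, so you need neither storage nor extra arms. Transfect both constructs on the same plate in each repeat, run them on the same blot and normalize GFP to total protein. Then report the ratio between constructs across your three repeats, alongside the planned LDH readings.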